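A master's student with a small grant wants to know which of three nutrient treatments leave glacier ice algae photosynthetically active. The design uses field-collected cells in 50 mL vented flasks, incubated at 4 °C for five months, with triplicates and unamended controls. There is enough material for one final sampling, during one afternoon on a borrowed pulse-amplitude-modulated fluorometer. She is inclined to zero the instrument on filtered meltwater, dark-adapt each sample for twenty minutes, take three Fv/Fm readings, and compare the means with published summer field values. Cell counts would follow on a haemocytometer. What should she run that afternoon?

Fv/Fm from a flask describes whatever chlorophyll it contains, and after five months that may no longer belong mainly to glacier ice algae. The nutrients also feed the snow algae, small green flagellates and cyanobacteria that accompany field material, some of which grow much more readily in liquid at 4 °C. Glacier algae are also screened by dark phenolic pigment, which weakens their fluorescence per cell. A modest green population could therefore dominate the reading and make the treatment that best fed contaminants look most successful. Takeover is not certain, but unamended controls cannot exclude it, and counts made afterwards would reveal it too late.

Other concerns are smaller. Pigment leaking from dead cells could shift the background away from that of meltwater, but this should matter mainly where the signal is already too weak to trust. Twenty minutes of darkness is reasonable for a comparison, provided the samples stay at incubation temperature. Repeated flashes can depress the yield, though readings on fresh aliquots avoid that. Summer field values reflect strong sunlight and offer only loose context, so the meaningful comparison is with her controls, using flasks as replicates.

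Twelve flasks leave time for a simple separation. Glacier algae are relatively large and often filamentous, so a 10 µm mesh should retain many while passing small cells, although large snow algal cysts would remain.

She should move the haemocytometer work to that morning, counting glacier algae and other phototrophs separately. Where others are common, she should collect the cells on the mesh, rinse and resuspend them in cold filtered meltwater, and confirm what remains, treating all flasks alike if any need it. That settles whose signal she records, leaving the question of whether an inactive cell could give the same signal. In principle it could, since Fv/Fm is a ratio from the surviving reaction centres and says little about the machinery downstream. It took experiment to show that this matters in glacier algae, and the evidence is still thin. Cells kept cold for months can still read about 0.5, much like active field populations, with no detectable electron transport. Close replicates and retained pigment do not rule that out.

The afternoon should therefore go to rapid light curves on all twelve samples, each starting with one Fv/Fm reading and stepping up to saturating light over about three minutes. At each step she should multiply the yield by half the irradiance to obtain relative electron transport, then compare maximum rates with her controls. Only samples with measurable transport should be called active. If a healthy algal sample responds and hers do not, she should report transport as undetectable, without concluding that the cells are dead.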